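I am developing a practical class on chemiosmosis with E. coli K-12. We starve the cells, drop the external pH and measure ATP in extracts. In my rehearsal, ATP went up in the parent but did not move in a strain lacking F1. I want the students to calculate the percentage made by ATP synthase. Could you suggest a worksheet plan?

Have students first establish which cells can still make ATP. Starved F1 mutants can lose substrate-level production too, while metabolically sound FO mutants can retain an acid response. Whether K-12 behaves this way needs checking.

Add an FO deletion, and give all three starved strains acid, mock and 5 mM glucose in separate tubes. Calculate ATP gains per biomass, less the mock gain. Only mutants matching the parent on glucose may have their acid gain subtracted from the parent's. Treat that difference as provisional, and omit the percentage if neither matches.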